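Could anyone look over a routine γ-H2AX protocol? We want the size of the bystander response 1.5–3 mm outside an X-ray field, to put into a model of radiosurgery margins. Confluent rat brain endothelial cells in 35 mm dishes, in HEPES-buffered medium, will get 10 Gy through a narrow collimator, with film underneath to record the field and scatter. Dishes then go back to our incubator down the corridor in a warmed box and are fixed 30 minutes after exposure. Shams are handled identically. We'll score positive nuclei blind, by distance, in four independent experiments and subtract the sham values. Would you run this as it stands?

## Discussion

What besides bystander signalling would light up nuclei 1.5 to 3 mm out? Replication can, but confluence limits it and shams cover the rest. Shams also cover handling stress. They do not cover scatter. Even 1% of 10 Gy is 100 mGy, enough for a few foci per nucleus at 30 minutes. The film records that dose, but cannot say how many positive nuclei it causes. Sham subtraction would count them as bystanders.

Could a real response go missing? Thirty minutes is early, though acceptable if the model treats it as one time point. I worry more about the walk. A signal passed through gap junctions should survive it. A signal released into the medium may not stay where it was made. In still liquid, a small molecule diffuses roughly one or two millimetres in half an hour. That is the very scale you are measuring.

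What does carrying do to that gradient? Medium in a 35 mm dish sloshes easily. Factors from a narrow strip would be diluted through the whole dish. That could weaken the nearby response or spread it to distant cells. Would identical shams correct this? No, because they have no radiation-induced gradient to disturb. Blind scoring and four repeats would preserve the same bias. I am confident that carrying mixes the medium, but less sure how much your response depends on soluble factors. For a tissue margin, that uncertainty matters.

So I would make two changes before running it. Leave exposed dishes and shams unmoved at 37 °C at the irradiator, and fix them there, which your HEPES medium makes practical. Then add dishes uniformly exposed to the film-measured scatter doses, and count only the excess over those as the bystander response.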